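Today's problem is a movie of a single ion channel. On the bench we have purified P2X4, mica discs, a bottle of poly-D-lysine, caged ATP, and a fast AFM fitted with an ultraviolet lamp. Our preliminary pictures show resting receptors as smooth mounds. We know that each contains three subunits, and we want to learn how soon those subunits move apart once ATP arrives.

You will be tempted by the polylysine, because a stationary molecule makes a beautiful picture. Save it for still images. On that coating, P2X4 can take minutes to do what it otherwise does in seconds, and it can need much more ATP. Your most important decision is to hold the protein loosely.

So cover bare, freshly cleaved mica with 1 M KCl and 10 mM Tris-HCl at pH 8.0. Give it 30 minutes at room temperature, with the aim of softening electrostatic attraction. Rinse into imaging buffer, which is 25 mM Tris-HCl at pH 7.4, 137 mM NaCl and 2.7 mM KCl. Notice that we omit calcium, since it can prevent the wider separation.

Let the protein settle for about half an hour, then rinse gently. Tune dilution and rinsing until each field holds ten or more distinct particles. Shield the sample from light and add 200 µM caged ATP in the same buffer, having calibrated how much your lamp releases. Collect resting frames, then flash while scanning. Begin at two frames per second and speed up only if noise permits.

Many of your molecules will now wander. How do we get the detail back? We find them afresh in each frame, rotate them into register, and average about ten from the same moment.

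Then challenge the result. UV alone should do nothing, washout should reverse the change, and one receptor's lobes should move as a group. Look at single particles and averages without imposed symmetry, and never select only the attractive trefoils. Cross-check in a supported bilayer, especially if particles detach. If the response is slow, question the surface before the dose.

Finally, keep your claims modest. Separating lobes do not prove a widening pore. Polylysine might restrain subunits or trap ATP, but neither explanation, nor the separate value of KCl, is established. To test the surface effect yourself, hold pH and ATP delivery constant.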